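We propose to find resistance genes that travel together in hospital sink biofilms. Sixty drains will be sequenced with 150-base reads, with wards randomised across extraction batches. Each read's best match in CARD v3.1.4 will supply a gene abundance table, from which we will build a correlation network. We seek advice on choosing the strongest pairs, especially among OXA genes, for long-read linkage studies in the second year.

Batch effects masquerading as ward differences are an obvious concern, but your randomisation guards against that.

My reservation is that the network treats database labels as distinct variables. When one quantity is recorded under two aliases, the two records rise and fall together. They can outrank real associations, and further replication only makes them more convincing.

The release you cite contains such aliases, because OXA-33 and OXA-140 are both OXA-4 with sequence missing. Whether your drains carry that allele remains to be seen. If they do, expect its reads to feed both labels and produce a strong edge. You could spend the second year trying to link a gene to itself, while its real partners are attached to the wrong names.

Please schedule an identification stage before any pairs are chosen. Compare every reference in the table with its family for both identity and length. Collapse entries that lie entirely within a longer allele, leaving the candidates open where more than one allele qualifies. For these two labels the candidate is OXA-4, and the clinical familiarity of OXA-1 is no reason to substitute it.

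Assemble the drains individually, and assign an allele only where the complete gene distinguishes it. Check the informative positions in remapped reads, and keep variants separate if their differences are independently supported. Then rebuild the table, counting each read once against the full-length gene, and select your pairs from that network.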